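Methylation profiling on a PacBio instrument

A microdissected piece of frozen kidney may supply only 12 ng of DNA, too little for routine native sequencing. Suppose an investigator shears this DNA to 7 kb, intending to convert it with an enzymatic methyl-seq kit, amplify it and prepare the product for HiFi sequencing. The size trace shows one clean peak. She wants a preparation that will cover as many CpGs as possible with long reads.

HiFi accuracy cannot replace templates lost before PCR. Standard denaturation, in 20% formamide at 85 °C, yields less long library, probably because heat breaks strands between their adapters. Let formamide do more of the melting. Elute the TET2/BGT-protected DNA in 6.6 µL and add 13.4 µL formamide, making about 67%. Heat at 80 °C for 10 minutes, chill immediately, and add deamination reagents to 100 µL. APOBEC tolerates this formamide without a cleanup. Complexity appears to improve too, but evidence is limited, so compare both conditions on split DNA, counting duplicates at equal depth.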